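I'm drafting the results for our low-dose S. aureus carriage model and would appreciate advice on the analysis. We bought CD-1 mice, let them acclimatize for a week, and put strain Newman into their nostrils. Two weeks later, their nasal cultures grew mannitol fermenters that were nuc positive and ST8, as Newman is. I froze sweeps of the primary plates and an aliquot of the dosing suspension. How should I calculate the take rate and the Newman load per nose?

Type the frozen material more finely than MLST before calculating either number. Bought mice can already be carrying an ST8 strain, and those animals may give convincing plates with no Newman on them.

Streak out the sweeps, pick colonies at random, and compare their spa repeat sequences with that of the dosing aliquot. Picking n colonies misses a strain at frequency f with probability (1 − f)^n, so fourteen will catch a 20% minority about 95% of the time. Treat other spa types as other strains. Because you mention no pre-dose cultures, confirm matches by genome comparison or a validated Newman-specific marker.

The take rate is the number of mice with confirmed Newman divided by the number dosed. The load is total CFU times the fraction of colonies confirmed, though regrowing sweeps can shift that fraction. Until then, write "ST8 S. aureus of unconfirmed origin."

How often this affects shipments is unknown. Check future ones with nasal and fecal cultures before inoculation, set carrier cages aside, and include shams in separate cages.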